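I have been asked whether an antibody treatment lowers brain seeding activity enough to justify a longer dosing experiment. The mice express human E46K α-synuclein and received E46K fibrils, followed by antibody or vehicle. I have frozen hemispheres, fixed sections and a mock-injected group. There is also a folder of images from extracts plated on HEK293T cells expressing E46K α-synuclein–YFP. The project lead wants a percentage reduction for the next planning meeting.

I should rerun these extracts on full-length E46K,A53T α-synuclein–YFP before calculating any treatment effect. The E46K-only reporter can stay at background even when brains like these are full of inclusions. If vehicle samples already sit at the floor, an effective antibody and a useless one will look identical.

The suspected reason is that HEK293T cells divide about daily and lose slow aggregates that neurons would accumulate. E46K would let the reporter adopt the seed's fold, and A53T would let it aggregate fast enough. That explanation is untested and the supporting evidence is narrow, so I will check the choice on our tissue.

1. I will pilot the double mutant beside E46K, A53T and wild-type reporters, using vehicle brains with independently confirmed aggregates. Recombinant fibrils are insufficient as a positive control, because the reporters they seed can change after time in a mouse.

2. At about four days, I will divide total aggregate fluorescence by cell count.

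3. Baselines differ severalfold, so each line gets its own background from mock-injected brains. I will keep whichever best separates the known positives from that background, then run both treatment arms on it with replicates, since the response can be variable.

4. For negative brains, I will stain for phosphorylated α-synuclein and blot for insoluble total α-synuclein. Aggregates without cell signal would make me doubt the reporter before crediting the antibody. Healthy-looking mice with clean staining stay in the analysis, because they may still carry seeds.

5. For positive brains, I will estimate leftover inoculum as injected mass times the fraction of brain loaded per well, divided by well volume. This must fall well below the detection limit from a fibril titration.

Only then will I compare the arms and give the project lead a percentage, with its uncertainty.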